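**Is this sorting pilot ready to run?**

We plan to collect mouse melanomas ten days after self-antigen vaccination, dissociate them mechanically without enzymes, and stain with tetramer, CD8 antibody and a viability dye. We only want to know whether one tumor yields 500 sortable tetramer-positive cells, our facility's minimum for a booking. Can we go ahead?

**Best answer**

The usual worry is that digestion strips CD8, but you use no enzymes.

You are, though, recognizing cells by a signal that their surroundings may weaken. That misleads whenever the visible cells are taken to represent everyone. Sensory neurons overloaded with a fluorescent reporter, for example, can lose their identifying counterstain, possibly through disrupted protein synthesis, and drop out of the tally.

In tumors like yours, tetramer can miss cells that still make IFN-γ, probably because their receptors are sparse or bind weakly. That would spoil a calculation of the functional fraction.

Your question, however, concerns sortable yield. A cell that fails to stain in the pilot would also escape the sorter, so its existence cannot change your answer. Run the pilot as written, count live, single, tetramer-positive CD8+ cells, and book if you recover 500.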